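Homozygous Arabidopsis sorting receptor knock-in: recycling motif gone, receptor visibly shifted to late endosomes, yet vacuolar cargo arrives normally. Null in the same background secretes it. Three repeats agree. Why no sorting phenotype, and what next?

Most likely recycling is impaired but not limiting. Spare and newly made receptor could carry enough cargo on a single trip, whereas the null has none to offer. The null also shows that paralogues alone cannot cover for it.

The alternatives are residual recycling through another tail contact, or a delay hidden by scoring accumulated vacuolar cargo. I would separate these in this order:

1. Reduce receptor supply. Cross the knock-in and wild type to the null and compare the F1s. Secretion only in knock-in/null plants would support spare capacity. Halving may not exhaust the surplus, so if both sort normally, titrate an inducible knockdown to find a low level at which wild type still works. Compare the genotypes there, confirming similar receptor levels by blot.
2. Raise demand. While the crosses grow, titrate a cargo such as aleurain-GFP in protoplasts and blot cells and medium, with a cytosolic marker for breakage. Earlier saturation in the mutant is your phenotype. For storage proteins, blot seeds for precursors instead.
3. Measure receptor turnover. Try 50 µM cycloheximide for 0, 2, 4 and 8 hours. Faster loss, slowed by 1 µM concanamycin A, fits vacuolar degradation after failed retrieval. Normal stability suggests residual recycling or endosomal retention.
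4. Look for a delay by pulse-chase of cargo processing.

Start with the crosses and turnover blot, and check receptor transcript for compensatory upregulation. For now, report no sorting defect detected at native receptor levels. If sorting survives both deep knockdown and high load, test whether retromer knockdown preferentially affects the knock-in before concluding that the motif controls localization but is dispensable for delivery.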